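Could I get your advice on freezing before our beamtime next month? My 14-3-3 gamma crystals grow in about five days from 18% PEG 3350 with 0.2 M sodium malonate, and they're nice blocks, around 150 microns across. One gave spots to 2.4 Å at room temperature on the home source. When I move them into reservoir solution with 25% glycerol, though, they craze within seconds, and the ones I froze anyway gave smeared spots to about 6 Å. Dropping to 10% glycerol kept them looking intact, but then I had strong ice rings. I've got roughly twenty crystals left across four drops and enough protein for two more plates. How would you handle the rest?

I'd switch cryoprotectant and introduce it gradually. Crazing within seconds suggests osmotic shock, and 2.4 Å at room temperature shows the crystals themselves are good.

Try these in order, with two or three crystals each:

- Make reservoir solution with 20% PEG 3350 and 5, 10, 15 and 20% ethylene glycol, keeping the malonate and any protein buffer salt constant. Allow 30 to 60 seconds per step, exchanging liquid around the crystal to minimise handling.
- Raise PEG 3350 stepwise to about 30% while bringing in the 10% glycerol they already tolerate.
- Draw a crystal through Paratone or perfluoropolyether oil, removing as much mother liquor as possible, which avoids the osmotic change.

Freeze loops of each soak solution alone first and check for ice on the home source, since that costs no crystals. Use loops matched to the crystals, plunge quickly, and keep opened drops covered. If a crystal diffracts badly, shoot another soaked one at room temperature to tell soak damage from cooling damage.

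Set up one plate now with 5 to 15% ethylene glycol or glycerol in the condition, seeded from a damaged crystal, and save the other for repeating what works. Keep about eight crystals back for the best protocol. As insurance, collect a full room temperature dataset at home, and ask whether the beamline takes unfrozen samples.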